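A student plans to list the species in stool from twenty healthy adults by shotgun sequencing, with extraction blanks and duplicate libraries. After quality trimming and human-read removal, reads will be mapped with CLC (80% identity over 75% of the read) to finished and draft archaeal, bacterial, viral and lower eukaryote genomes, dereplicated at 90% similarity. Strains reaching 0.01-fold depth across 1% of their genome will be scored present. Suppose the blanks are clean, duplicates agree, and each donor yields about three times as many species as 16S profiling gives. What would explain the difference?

Shotgun sequencing can detect viruses, fungi and organisms that 16S primers miss, and it can separate species with nearly identical 16S genes. Some increase is therefore expected.

The scoring rule, however, is very permissive. For a 3 Mb genome, 1% is only 30 kb, which roughly 300 reads of 100 bases could cover. At 80% identity, an abundant organism can easily supply those reads to absent relatives through conserved genes and shared mobile elements. Dereplication removes near-duplicate genomes but leaves these shared regions, and reads from species missing from the database will scatter among their relatives. Clean blanks and matching duplicates cannot exclude this, because blanks lack the source DNA and mismapping is reproducible.

The student should remap at about 95% identity, require unique matches spread across each genome and test a mock community. Much of the threefold excess is probably false detection from cross-mapping, with some real gain in range and resolution, so it cannot yet be reported as greater diversity.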